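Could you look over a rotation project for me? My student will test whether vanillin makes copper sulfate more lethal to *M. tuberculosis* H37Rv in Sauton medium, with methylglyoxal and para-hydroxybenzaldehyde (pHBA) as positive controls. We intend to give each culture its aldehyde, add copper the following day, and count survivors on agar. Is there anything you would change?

I would change when the aldehydes go in. Your schedule suits pHBA, so keep that at 1.2 mM, 24 hours ahead. Methylglyoxal, however, sensitizes when added alongside copper, and people who pretreat with it find that it protects instead. Dilute it fresh and add a nontoxic dose with the metal. Don't move everything to that moment, because in practice simultaneous pHBA seems to reduce killing.

Vanillin needs both schedules, since neither control tells you which will suit it. Split one culture, give one half a nontoxic dose 24 hours early, and dose the other when both receive copper. Use several partly lethal copper concentrations, with untreated, copper-only and aldehyde-only controls for each timing. Plate after 10 days at 37°C, and repeat with an independent culture.

If neither arm kills more than copper alone, make sure copper alone leaves countable colonies, then vary the vanillin dose and lead time before dropping it. Otherwise, report both arms and carry on with a schedule that lowers survival.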